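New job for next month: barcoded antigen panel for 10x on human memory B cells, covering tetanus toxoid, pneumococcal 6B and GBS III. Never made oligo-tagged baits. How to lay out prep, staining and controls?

I'd use commercial barcoded, fluorescent streptavidins, such as TotalSeq-C for 5' chemistry, and pilot by flow first.

1. Lightly biotinylate the toxoid and carrier-free polysaccharides, remove free biotin, and check antibody binding.
2. Give each antigen two barcodes on different fluorophores. Load separately, about 4:1 for toxoid and by titration for polysaccharides. Quench with biotin, spin and pool just before use.
3. Barcode empty streptavidin, albumin and another sialylated capsule, such as GBS Ia, to flag Siglec binding to III, which passes dual labelling.
4. Preincubate enriched, Fc-blocked B cells with 10 µg/mL anti-Siglec-9 to reduce that binding, trying 15 to 20 minutes on ice. The benefit may vary, so pilot with and without.
5. Stain for 30 minutes on ice, starting near 1 µg/mL, with hashtags and viability dye. Wash three times.
6. Sort double-positive memory cells, adding some negatives to define background. Include a recently vaccinated donor.
7. Sequence expression, BCR and barcode libraries. Call cells specific when only their antigen's two barcodes exceed background, then express a few antibodies to validate your calls.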